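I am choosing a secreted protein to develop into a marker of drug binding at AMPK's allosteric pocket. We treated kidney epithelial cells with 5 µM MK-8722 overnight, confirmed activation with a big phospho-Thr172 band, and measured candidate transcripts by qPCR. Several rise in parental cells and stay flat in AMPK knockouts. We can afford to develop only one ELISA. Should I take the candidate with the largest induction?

Hold off on the ELISA, because your leading candidate might be reporting energy stress. At a few micromolar, AMP sensing can account for roughly half of the Thr172 response to MK-8722, and higher exposure can reduce respiration. Your knockouts establish that AMPK is required, but it is required for the AMP-driven response too.

Repeat the overnight treatment across 0.1 to 10 µM, alongside DMSO and phenformin, harvesting protein and RNA from parallel wells. Judge activation by phospho-ACC and phospho-raptor. Your working dose is the lowest one that makes both strong while barely changing Thr172. This is often 1 µM or below in short treatments, but overnight behaviour is less certain, so follow your own blots.

Rank the candidates again at that dose. Set aside any that appear only once Thr172 rises, particularly if phenformin also induces them. That band alone cannot prove stress, so test a disputed favourite in cells expressing wild-type γ1 or the AMP-insensitive R299G mutant. A direct response should persist in both. Finally, confirm that the winner's protein increases in the medium.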